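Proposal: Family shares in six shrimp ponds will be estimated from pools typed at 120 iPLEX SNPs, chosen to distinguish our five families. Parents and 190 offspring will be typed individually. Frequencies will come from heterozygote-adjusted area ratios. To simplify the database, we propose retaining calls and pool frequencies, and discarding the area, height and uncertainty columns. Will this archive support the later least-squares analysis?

Review: Families too similar to separate would normally be the risk, but the markers were selected to prevent that. However, the archive keeps a derived proportion while losing the evidence of what zero looks like. If blanks read above zero, extreme proportions are compressed, and every later fit inherits the error.

Here the blanks are absent alleles, which often acquire small areas, probably through baseline noise. Pools would look more mixed than parental calls predict, and the fit could compensate by inflating scarce families.

Keep areas and uncertainties for every well, and derive the frequencies differently. Subtract uncertainty from area for each allele, omit assays summing to less than about 3, and zero remaining negatives before taking the proportion. Verify by plotting that homozygote clusters contract while heterozygotes barely change. Store all three genotype means per SNP, because homozygotes can lie well short of 0 and 1 despite heterozygote adjustment. Give the least-squares fit frequencies interpolated between those means at 0, 0.5 and 1, clamped to that range.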